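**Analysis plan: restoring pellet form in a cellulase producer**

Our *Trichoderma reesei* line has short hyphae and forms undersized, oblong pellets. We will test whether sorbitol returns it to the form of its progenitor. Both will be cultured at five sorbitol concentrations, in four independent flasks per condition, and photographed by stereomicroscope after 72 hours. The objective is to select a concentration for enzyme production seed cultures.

**Primary outcomes.** Diameter, aspect ratio and pelleted percentage will be analysed individually. The last is 100 times pellet area divided by total fungal area, with cutoffs checked on outlined images and mats excluded.

**Secondary outcomes.** Solidity and morphology number will be plotted for description. If normal hyphae return unevenly, pellets may become rounder and more ragged at once. Since morphology number is close to (solidity/aspect ratio)^1.5, an effective concentration could then appear inert. A pooled distance containing solidity would also penalise it.

**Image review.** Any movement of solidity away from the progenitor will trigger microscopy to classify margins as growing, damaged or wrongly segmented. Solidity will influence selection only if this review shows that it tracks restoration.

**Selection.** Concentrations will be ranked by their differences from the equally treated progenitor on each primary outcome. Adjacent concentrations will be compared using flask-level intervals. We will report ties, disagreements and persisting defects.

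**Verification.** The rationale derives from limited observations in *Aspergillus niger* and may not transfer. We will check our ranking against length and length per branch of young hyphae on agar.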